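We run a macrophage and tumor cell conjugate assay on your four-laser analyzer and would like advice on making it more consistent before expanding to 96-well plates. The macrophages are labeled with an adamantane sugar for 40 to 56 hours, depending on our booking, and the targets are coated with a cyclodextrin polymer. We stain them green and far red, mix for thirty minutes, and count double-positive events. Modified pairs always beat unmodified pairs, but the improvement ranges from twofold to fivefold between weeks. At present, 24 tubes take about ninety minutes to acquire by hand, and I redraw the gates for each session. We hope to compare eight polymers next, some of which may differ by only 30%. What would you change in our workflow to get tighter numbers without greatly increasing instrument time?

I'd standardize timing first, because conjugates keep forming or separating during your ninety-minute acquisition.

- Stop every sample at thirty minutes with 1 to 2% final PFA, after checking once that fixation preserves conjugates.
- Label for 48 hours, counting back from your booking, and keep cell density, ratio and mixing constant.
- Use bead-standardized settings and one template, without singlet gating. Report the percentage of macrophages bound to targets.
- Subtract each labeled batch's binding to uncoated targets. Adamantane labeling itself can activate macrophages, at least RAW 264.7, so some of your improvement may be stickiness unrelated to cyclodextrin.
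- Run all eight polymers in randomized triplicates on at least three days, normalized to a reference polymer. Include unmodified pairs, but avoid dividing by that small, noisy background.
- Collect about 3,000 macrophages per well, using a plate loader with gentle mixing if available.

Pilot the reference first, aiming for a CV near 10%. Much more variation will require extra days to resolve 30% differences.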